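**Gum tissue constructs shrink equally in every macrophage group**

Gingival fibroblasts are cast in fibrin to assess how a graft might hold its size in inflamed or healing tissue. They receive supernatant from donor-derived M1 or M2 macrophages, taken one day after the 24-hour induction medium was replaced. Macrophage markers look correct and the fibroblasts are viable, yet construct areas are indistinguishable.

**Likely cause:** Short-lived M1 secretion may have peaked before the replacement. Cells can retain their markers after their most distinctive cytokines have gone into the waste bottle.

**Diagnosis:** This explanation is not established for primary cells with fibrin, so compare supernatants from before and after replacement in three or more donors. Include TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1, TGF-β and the induction cytokines. Look for group differences that vanish.

**Remedy:** If they vanish, formulate a substitute for each early supernatant from purified recombinant factors at the average measured concentrations. Leave out the induction reagents, whose direct effects would confound a simple switch to earlier collection.

**Verification:** Hold the reagents in cell-free medium for 24 hours at culture temperature. Treat constructs with substitute, reagents, both together, early supernatant or unconditioned medium. Keep serum equal and low, and follow area for a full 72 hours, since differences can emerge late. Interpret the substitutes alone only if the combined treatment resembles early supernatant. If it does not, check protein activity and widen the assay panel.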